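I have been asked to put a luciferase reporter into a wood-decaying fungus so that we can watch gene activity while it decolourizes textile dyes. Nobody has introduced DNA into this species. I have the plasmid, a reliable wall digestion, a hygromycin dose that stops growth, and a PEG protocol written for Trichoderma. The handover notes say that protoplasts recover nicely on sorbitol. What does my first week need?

First I must compare sugars in the actual transformation solutions. Sorbitol is tempting, but good recovery tells me only that cells can rebuild their walls on it. They could do that beautifully and still yield almost no transformants.

I will split one digest among Tris-calcium buffers containing 200 g/L sorbitol, mannitol or sucrose. Each gets PEG4000 at 20%, 40% and 60%, made in the corresponding buffer. Triplicates bring that to 27 tubes, all with 200 µL of protoplasts at 2 × 10⁷/mL, 10 µg plasmid and identical selection agar. Changing one factor at a time would be easier, but if the other were wrong I might see only empty plates.

Mannitol will barely dissolve, so I will warm it and look for crystals before use. It can make the difference between success and failure in Ilyonectria, though the evidence is slim and the reason unknown. For my fungus it is just a candidate. I will also try 1.10 M sucrose to match molarity.

PCR-confirmed transformant numbers will decide the buffer. The plate sugar can have its own test later.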